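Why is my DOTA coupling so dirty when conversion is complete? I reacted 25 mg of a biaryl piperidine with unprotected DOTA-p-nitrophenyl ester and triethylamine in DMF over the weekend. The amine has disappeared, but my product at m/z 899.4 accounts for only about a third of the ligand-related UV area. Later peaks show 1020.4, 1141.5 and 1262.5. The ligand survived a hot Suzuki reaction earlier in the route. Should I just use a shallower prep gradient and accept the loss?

Cutting out the product peak with a shallower gradient would give clean material, but it would throw away conjugate you can recover. Your ions are about 121.02 apart, which fits product with one, two and three additional p-nitrophenyl groups on the chelator. Those groups are heat-labile.

Before you strip the DMF or add any acid, stir the mixture at 70 °C for 3 hours. The base should help the cleavage. Then inject a cooled sample and check that 899.4 has grown at the expense of the other three. Ignore the nitrophenol peak, since spare reagent also feeds it. If adducts linger, continue with hourly checks unless degradation starts.

Afterwards, cool, evaporate and run your C18 prep in water/acetonitrile with 0.1% TFA, watching 317 nm for nitrophenol. Freeze-dry the fractions that are at least 95% pure, with no adducts or metal complexes.

Don't count on tripling your yield, because nitrophenyl groups inflate UV areas. The benefit is poorly quantified, so compare the product peak in equally diluted samples before and after.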